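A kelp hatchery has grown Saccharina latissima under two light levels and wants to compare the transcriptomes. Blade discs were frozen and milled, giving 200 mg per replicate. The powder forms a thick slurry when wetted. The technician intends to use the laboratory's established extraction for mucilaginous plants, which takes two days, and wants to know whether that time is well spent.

Measured RNA yield is the amount originally in the tissue, multiplied by the fraction surviving handling, multiplied by the fraction recovered during purification. The best extraction therefore depends on which fraction is most at risk.

Quick guanidine lysis with a silica column protects the first fraction, since it stops RNases rapidly and involves few steps. CTAB with lithium chloride accepts more handling in exchange for removing compounds that would reduce the second.

In agar-producing reds, columns already recover RNA well despite the polysaccharide. The extra handling buys little, and CTAB can end up with a quarter of the column yield or less.

Saccharina, however, is a brown seaweed. Its alginate and phenolics are likely to cripple column recovery, so the cleanup is worth its cost and the usual approach is right. The technician should lyse in CTAB, extract with chloroform alone, precipitate with lithium chloride and treat with DNase. Because species and seasons vary, three trial preps from one powder should first show sufficient yield and a 28S/18S ratio of at least 1.0.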